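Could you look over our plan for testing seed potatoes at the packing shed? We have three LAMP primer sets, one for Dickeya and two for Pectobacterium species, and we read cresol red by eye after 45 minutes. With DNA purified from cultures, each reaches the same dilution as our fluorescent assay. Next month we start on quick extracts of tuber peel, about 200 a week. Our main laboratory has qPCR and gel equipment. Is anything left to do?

Yes, you need a detection limit for each primer set in peel. Cresol red changes only after amplification has released enough acid. One set may run weakly in peel extract and make product without turning yellow, however well it performs on clean DNA.

1. Spike target-free peel with replicate tenfold dilutions of each organism, and use the shed's extraction procedure.
2. Record the colour, then run those same reactions on a gel, well away from where you prepare mixes.
3. Test the same extracts by qPCR. A ladder without yellow means the dye missed the product. Detection by qPCR alone suggests poorer amplification.
4. Flag any set that needs more cells to score positive by colour. Try a longer incubation and titrate the dye on weak positives, rechecking negative controls after each change.

Until a set has passed, send its negatives for qPCR or label them "not detected by colour, unconfirmed". Evidence from other materials cannot tell you the size of any gap in potato. Sets that match qPCR in peel need no routine backup.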